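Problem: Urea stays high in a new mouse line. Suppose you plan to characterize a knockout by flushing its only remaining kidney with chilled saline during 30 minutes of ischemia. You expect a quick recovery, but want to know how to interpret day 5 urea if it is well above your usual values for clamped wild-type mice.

Blaming the knockout would confuse genotype with procedure. In young male F344 rats, cold saline flushing causes worse, longer injury than clamping alone, possibly partly through the added vessel surgery. Histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C reduces the early urea rise relative to saline, making it the best starting choice. Results differ between labs, and mice may respond differently, so check in your setup. Compare cold HTK, cold saline and identical vessel surgery without flushing, at equal ischemia times. Attribute slow recovery to the gene only after comparing identically treated genotypes.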